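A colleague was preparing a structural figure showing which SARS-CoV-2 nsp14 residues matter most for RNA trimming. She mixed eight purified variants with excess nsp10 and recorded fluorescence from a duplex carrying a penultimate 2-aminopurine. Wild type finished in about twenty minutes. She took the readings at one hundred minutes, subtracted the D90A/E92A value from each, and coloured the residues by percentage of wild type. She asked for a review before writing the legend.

This figure could paint weak variants as dead and substantially impaired ones as normal. The subtraction assumes that D90A/E92A does nothing, which remains contested. It may retain activity with nsp10, although other laboratories find none, and the discrepancy is unexplained.

Late readings magnify any such activity. To a first-order approximation, conversion is 1 − exp(−3rt/T), where r is the relative rate, t is the reading time, and T is the time wild type takes to reach 95%. At her endpoint, a hypothetical variant with 5% activity would have converted about half its RNA.

She should take zero from substrate without protein and treat D90A/E92A as another unknown. If it rises, she should test separately purified nsp10 and each variant singly, then together at the same concentrations. Similar activity from a single stock suggests foreign RNase. Activity confined to the mixture supports the variant's own catalysis, although carried-over wild type would behave likewise. FRET or a gel offers an independent check.

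She can then recolour by lags and subsequent slopes per unit enzyme, allowing that substitutions outside the catalytic motifs may prove the most damaging.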